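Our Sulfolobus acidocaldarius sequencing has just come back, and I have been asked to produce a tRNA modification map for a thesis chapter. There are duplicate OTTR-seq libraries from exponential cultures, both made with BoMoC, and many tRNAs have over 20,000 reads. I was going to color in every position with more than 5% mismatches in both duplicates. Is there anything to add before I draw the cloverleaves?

Change the coloring rule first: **G and C must exceed 10%, while A and U can stay at 5%.** Ordinary G/C background often tops 5%, and these bases make up most of your tRNAs. The error is systematic, so your duplicates will agree on it. At 20,000 reads, noisier unmodified sites will also be significant, even against their own base's background.

Using mature reads only, count mismatches k and depth n. Let t be the upper quartile of rates for the matching reference base, and evaluate p = BetaCDF(t; k + 1, n − k + 1). Give a solid color to sites that clear their rate cutoff with Benjamini–Hochberg adjusted p < 0.05. Outline the remaining significant sites as moderate-confidence, since they mix noise with partial or weakly detected modifications.

Next, use known maps to recognize and erase recurring shadows beside strong signals or within repeats. Keep real neighbors such as m¹I57 and m¹A58.

The cutoffs have no independently measured error rate, so inspect your drawings. Scattered, unfamiliar G/C sites barely over 10% suggest leftover noise.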